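What rises early may be cleared before it is measured. In mice given a dose that sickens them days later, blood markers of heart damage can peak during apparent health. By the time illness prompts sampling, they are normal again, probably because leakage has eased and the markers clear quickly.

Bacteria that make brown pyomelanin set a similar trap. The pigment's precursor dwindles while the colour deepens, probably through rapid oxidation, so a well-browned culture can test negative. Both searches fail by arriving too late.

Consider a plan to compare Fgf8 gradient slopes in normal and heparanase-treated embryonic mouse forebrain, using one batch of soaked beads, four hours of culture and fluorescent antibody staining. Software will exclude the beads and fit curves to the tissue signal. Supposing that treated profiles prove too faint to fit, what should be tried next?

The gradient may be another passing signal, with fixation standing in for the belated blood draw or pigment analysis. Amplifying the stain would then measure only leftovers, and still understate the initial spread. The treated profile actually lies above control at one hour, despite being almost undetectable at four.

There is an extra complication, because the supposedly identical sources drift apart. Beads in treated tissue fade to about half by four hours, perhaps through accelerated release or protein breakdown.

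Repeat with parallel fixations at one, two and four hours. Have the software measure a narrow strip inside each bead's perimeter, using one unsaturated exposure for all groups. Compare slopes at the early times when those readings agree, and report later depletion separately.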